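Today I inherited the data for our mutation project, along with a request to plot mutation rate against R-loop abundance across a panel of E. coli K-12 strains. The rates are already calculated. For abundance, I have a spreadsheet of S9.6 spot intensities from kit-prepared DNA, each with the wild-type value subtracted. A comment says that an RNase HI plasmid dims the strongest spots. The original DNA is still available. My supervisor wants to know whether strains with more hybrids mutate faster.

Before plotting anything, I must reblot every sample after RNase III digestion, with and without RNase H, and keep only what RNase H takes away. My horizontal axis will be x = intensity after RNase III − intensity after the two enzymes together.

The existing column is merely S9.6-reactive material. Double-stranded RNA can withstand a kit's RNase A and bind the antibody, and it may be most plentiful in the R-loop-prone strains. I could get a convincing correlation with the wrong molecule. That spreadsheet comment does not reassure me, as the plasmid can reduce this RNA too. Nor does subtracting wild type fix a contaminant that changes between strains.

For the bench, that means two reactions per strain, each with 300 ng DNA and 2 units of RNase III, one supplemented with RNase H. They get three hours at 37°C, then phenol/chloroform, ethanol precipitation and equal loading on a shared membrane. Any appreciable double-digest signal calls for stronger digestion.

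I cannot predict how large the contamination is, so I will include mock reactions. With such approximate intensities, I will claim a trend at most.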